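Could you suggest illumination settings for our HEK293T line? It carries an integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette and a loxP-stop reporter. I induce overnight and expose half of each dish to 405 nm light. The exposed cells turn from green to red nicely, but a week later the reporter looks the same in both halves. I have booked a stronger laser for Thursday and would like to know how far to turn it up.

Blaming the laser would probably waste your booking. The colour change shows that light reaches PhoCl, but Cre caged at both ends can photoconvert and remain inactive. Needing two cuts may explain this, as may a shortened Cre N-terminus. The evidence is too thin to decide.

1. Confirm that constitutive Cre switches your reporter.
2. Most importantly, rebuild as Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre with nothing before it and a glycine-serine linker of roughly seven residues. A single cut then sheds both anchors. Keep both, because one ERT2 leaks heavily.
3. Start with reporter-free cells, sort by induced green brightness, and then add the reporter.
4. Keep expression low and brief by trying 2-10 nM doxycycline for 24 hours, followed by washout.
5. Start illuminating straight away at 0.5 mW/mm², giving three 30-second pulses at four-hour intervals.
6. Count switched cells five to six days later, including untreated, light-only and doxycycline-only dishes.

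Subtract the untreated fraction from both induced fractions, then divide lit by dark. Take the best ratio with a usable yield, and expect some background.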